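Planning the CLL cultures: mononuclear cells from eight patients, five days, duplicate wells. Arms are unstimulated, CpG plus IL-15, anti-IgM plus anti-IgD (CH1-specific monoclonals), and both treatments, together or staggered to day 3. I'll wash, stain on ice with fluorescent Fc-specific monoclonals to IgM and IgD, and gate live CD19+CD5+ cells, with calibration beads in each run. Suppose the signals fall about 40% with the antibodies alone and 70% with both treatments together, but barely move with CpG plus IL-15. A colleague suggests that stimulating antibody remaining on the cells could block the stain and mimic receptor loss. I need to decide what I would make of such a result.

The obvious reading is that receptor engagement lowers surface IgM and IgD, and that CpG plus IL-15 deepens the loss while doing little alone. About 60% of the unstimulated signal remains with the antibodies and 30% with both treatments.

Masking would undo this if leftover stimulating antibody prevented the stain from binding. Some probably will remain after washing, but it binds CH1, in the Fab arm, whereas the staining monoclonals bind the Fc region. They do not compete for an epitope, so an occupied receptor should still stain. Blocking would require substantial steric interference between separate domains, which is unlikely and would be a much greater concern with polyclonal stimulating antibodies or overlapping clones. The two arms also receive the same antibodies, so simple occupancy gives no ready explanation for the further halving with CpG plus IL-15. Internalisation after cross-linking, by contrast, is expected behaviour for these receptors. Staining on ice limits further uptake, and the live gate and beads deal with dead cells and instrument drift.

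I will average duplicates, express calibrated IgM and IgD signals relative to each patient's unstimulated cells, and compare arms as paired data across the eight patients, including simultaneous versus staggered addition. The receptor-loss reading holds: I would report a real fall in surface IgM and IgD of about 40% after engagement, increasing to about 70% with CpG plus IL-15.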